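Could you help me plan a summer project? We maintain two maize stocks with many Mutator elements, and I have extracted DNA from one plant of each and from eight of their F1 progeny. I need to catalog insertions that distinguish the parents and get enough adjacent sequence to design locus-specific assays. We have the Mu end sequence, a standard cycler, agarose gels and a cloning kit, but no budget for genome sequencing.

You can display these insertions directly by linear amplification, brief degenerate priming and reamplification from a common tail.

**Order the primers.** The Mu primer should face outward, match 26–32 bases and melt at roughly 65°C or above. Add about 19 bases as a 5' tail. Each walking primer starts with that same tail, continues with ten degenerate bases and ends in a six-base palindrome. Screen four or more individually, favoring GC-rich ends.

**Set up round one.** Use 30–40 ng template, 0.2 µM Mu primer and 0.3–0.5 µM walker with Taq, as proofreading enzymes may trim the anchor. For each template, also prepare Mu-only and walker-only reactions. Anneal and extend at 72°C for about 20 cycles, then anneal at 55–65°C for one to three. Guard this last number above everything else, and never exceed five.

**Set up round two.** Dilute each reaction 20- to 30-fold into fresh mix with 0.4 µM tail primer. Give it 23–29 two-step cycles at 70–72°C.

**Read the gel.** When the controls show at most faint smears, expect the paired reaction's bands to be insertion junctions. The usual instinct is to add nesting because maize offers so many walker sites, but that probably buys you only more work. Junction yield goes roughly as target ends × linear cycles × p, where p is the small chance of walker priming. Background goes as site pairs × p². Prolonging the permissive phase lets it catch up.

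**Adjust if needed.** Shorten that phase if the walker-only lane has bands or a heavy smear, and save nesting for stubborn cases. Mu-only bands point to mispriming or nearby inverted elements. Loss of a known insertion calls for cooler linear-phase annealing.

**Confirm the products.** Both ends carry the tail, so clone before sequencing. Reads should run through the remaining Mu end into flanking DNA, and F1 bands should trace to the parents. These checks matter because support comes from one laboratory and the mechanism is inferred. Do not assume your catalog is complete.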